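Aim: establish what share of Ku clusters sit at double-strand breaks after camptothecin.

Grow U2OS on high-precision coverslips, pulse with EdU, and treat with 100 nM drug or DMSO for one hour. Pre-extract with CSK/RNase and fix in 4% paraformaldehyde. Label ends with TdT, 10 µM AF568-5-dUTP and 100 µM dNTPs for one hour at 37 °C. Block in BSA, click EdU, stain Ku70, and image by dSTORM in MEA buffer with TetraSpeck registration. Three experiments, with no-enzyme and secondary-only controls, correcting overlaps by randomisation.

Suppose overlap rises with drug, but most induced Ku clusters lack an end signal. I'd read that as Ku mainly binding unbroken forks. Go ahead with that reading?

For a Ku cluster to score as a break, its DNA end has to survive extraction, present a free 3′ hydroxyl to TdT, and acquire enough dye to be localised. Bound protein may hide some ends, but would even a fully accessible end acquire dye in this reaction? Natural dNTPs outnumber AF568-dUTP at least tenfold, and TdT has no template obliging it to take the labelled one. It probably also adds a nucleotide carrying a bulky dye more slowly. After only an hour, many ends could have tails made entirely of natural nucleotides. That hardly matters in an apoptotic nucleus with vast numbers of ends, but here each dark tail turns a real break into an apparently unbroken fork. Overlap could still rise with drug, and your negative controls and randomisation would not reveal the loss.

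I would not go ahead with that reading. Repeat the labelling with the dye in excess, about 50 µM AF568-dUTP against 10 µM total dNTPs, and incubate overnight, about 12 hours, at 37 °C in a humid chamber. The size of the undercount is unknown, so check on identically treated coverslips that counts level off while the no-enzyme control stays low. Even then, treat the labelled share as a lower bound.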